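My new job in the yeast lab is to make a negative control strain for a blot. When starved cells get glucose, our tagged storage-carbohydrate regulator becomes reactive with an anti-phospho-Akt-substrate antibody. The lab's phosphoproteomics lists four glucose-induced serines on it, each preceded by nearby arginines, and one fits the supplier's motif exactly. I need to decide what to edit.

This band adds up every phosphate the antibody can bind, which may include PKA-type sites with no −5 arginine. Glucose induces four basic sites, so editing just the perfect match will probably leave signal. I can't tell how much from the motifs.

I'll make singles and combinations through to the quadruple, then compare their glucose-induced increases, normalized to recovered protein, with wild type. My control will be a functional mutant whose induction reaches background. I'm extrapolating from sparse evidence, so those blots must settle it for yeast.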